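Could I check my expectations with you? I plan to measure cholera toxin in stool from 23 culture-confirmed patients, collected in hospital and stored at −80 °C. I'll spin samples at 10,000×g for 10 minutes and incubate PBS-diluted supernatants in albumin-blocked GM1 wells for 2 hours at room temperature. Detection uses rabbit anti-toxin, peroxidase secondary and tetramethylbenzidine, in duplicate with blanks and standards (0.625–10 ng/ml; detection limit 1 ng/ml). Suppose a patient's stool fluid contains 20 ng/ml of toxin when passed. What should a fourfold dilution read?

The toxin must survive storage, remain in the supernatant, bind GM1 and be recognised by the antibody.

Stool contains pancreatic and bacterial proteases, so degradation before freezing or after thawing deserves consideration. However, this assay depends mainly on the B pentamer, which is compact, highly protease resistant and normally functions in intestinal fluid. Nicking of the A subunit leaves GM1 binding and most antibody recognition intact, and proteolysis effectively stops at −80 °C. Pushing the diluted sample below detection would require a loss of more than 80%, which is implausible with ordinary prompt freezing.

Centrifugation at 10,000×g cannot sediment a soluble protein of about 85 kDa. Toxin attached to shed cells or mucus would be discarded, but V. cholerae secretes its toxin, and watery stool has little solid material, so most of the toxin in the fluid should remain. In the well, soluble gangliosides or mucins could compete for it, but fourfold dilution weakens that competition against a high-avidity GM1 surface. The capture layer is a glycolipid that proteases cannot digest, and stool components are washed away before the antibodies and peroxidase arrive. Incomplete capture over two hours affects the standards too and largely cancels. A spiked stool sample would reveal any remaining matrix effect.

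The fourfold dilution should therefore read about 5 ng/ml, within the standard curve and five times the detection limit. Multiplying by four returns approximately 20 ng/ml in the original fluid.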